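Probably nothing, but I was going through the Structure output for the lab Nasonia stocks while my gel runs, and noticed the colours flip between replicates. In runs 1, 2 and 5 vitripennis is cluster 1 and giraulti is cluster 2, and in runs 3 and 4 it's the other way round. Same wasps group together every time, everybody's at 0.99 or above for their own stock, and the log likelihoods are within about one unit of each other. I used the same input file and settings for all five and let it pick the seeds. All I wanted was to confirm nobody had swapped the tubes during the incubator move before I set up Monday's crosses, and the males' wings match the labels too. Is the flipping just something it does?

Yes, it's just something Structure does, and it's called label switching. Cluster numbers are arbitrary, so with a different random seed each run, either species can end up as cluster 1. What matters is that the same wasps group together, and with assignments of 0.99 or above and near-identical likelihoods, your five runs have given the same answer.

The clean clusters show no sign of mixing, and the males' wings confirm that the labels are on the right tubes. If you ever want matching colours for a figure, swap the two columns in runs 3 and 4, or let CLUMPAK align them. Go ahead with Monday's crosses.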